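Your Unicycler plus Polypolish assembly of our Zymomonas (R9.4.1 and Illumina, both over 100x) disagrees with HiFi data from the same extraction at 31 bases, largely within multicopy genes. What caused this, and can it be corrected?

The likeliest cause is that we skipped long-read polishing after Unicycler. Unicycler starts from Illumina reads, so near-identical gene copies can collapse into one sequence and lose their individual variants. Polypolish cannot always restore these from short reads.

It should be largely correctable without new sequencing. We would run Medaka once with the matching basecaller model, then up to four NextPolish rounds, and only then recheck against HiFi. Medaka can repair individual copies but adds many homopolymer indels, nearly all of which NextPolish removes. If that falls short, we would reassemble from the nanopore reads with Autocycler or Trycycler, then apply Medaka, Polypolish and Pypolca in careful mode, checking that no small plasmids are lost. A few homopolymer errors may remain.

To confirm the cause, we would inspect the 31 sites using HiFi and nanopore reads anchored in unique flanking sequence. If both contradict our assembly, the error is ours. If your HiFi coverage is around 30x or more, the best final genome would come from assembling it directly with hifiasm or Flye.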